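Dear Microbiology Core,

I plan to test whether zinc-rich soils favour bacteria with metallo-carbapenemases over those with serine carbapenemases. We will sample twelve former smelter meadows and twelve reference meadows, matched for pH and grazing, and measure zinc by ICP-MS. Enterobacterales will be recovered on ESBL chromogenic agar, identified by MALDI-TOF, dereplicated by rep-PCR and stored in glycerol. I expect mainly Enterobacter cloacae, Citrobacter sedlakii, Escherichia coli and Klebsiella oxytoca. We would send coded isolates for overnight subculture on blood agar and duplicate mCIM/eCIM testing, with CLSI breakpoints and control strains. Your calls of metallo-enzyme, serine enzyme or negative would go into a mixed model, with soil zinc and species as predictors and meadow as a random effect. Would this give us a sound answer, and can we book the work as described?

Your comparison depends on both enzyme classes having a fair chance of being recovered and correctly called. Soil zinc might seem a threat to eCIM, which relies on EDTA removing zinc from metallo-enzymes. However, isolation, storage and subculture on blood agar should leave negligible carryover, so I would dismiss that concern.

ESBL agar limits your conclusions to isolates that grow on a cephalosporin, and many of those will have no true carbapenemase. Could one still be called a metallo producer? The mCIM uses such a dense suspension that feeble hydrolysis can empty the disk. If EDTA plus meropenem then suppresses susceptible cells, the drug survives as though a metallo-enzyme had been inhibited.

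Reasoning makes that only a possibility. It is from experimental findings that Citrobacter sedlakii, one of your main species, is known to be able to give both positives with just its chromosomal serine enzyme, SED-1. The evidence is sparse, and the frequency and mechanism are unsettled. Such isolates would enter your metallo category and could distort the zinc effect, and a species term cannot correct a wrong label.

The smallest direct check is to repeat the mCIM with one imipenem disk and one imipenem-relebactam disk, beside known serine and metallo controls. A zone restored by relebactam points to a serine enzyme and a false metallo call, without proving a true serine carbapenemase. An unchanged zone supports the metallo call. Low MICs and negative PCR cannot settle this, since real metallo producers can show both.

I would book the work with that check on every eCIM-positive isolate, and sequence those with restored or ambiguous zones before modelling.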